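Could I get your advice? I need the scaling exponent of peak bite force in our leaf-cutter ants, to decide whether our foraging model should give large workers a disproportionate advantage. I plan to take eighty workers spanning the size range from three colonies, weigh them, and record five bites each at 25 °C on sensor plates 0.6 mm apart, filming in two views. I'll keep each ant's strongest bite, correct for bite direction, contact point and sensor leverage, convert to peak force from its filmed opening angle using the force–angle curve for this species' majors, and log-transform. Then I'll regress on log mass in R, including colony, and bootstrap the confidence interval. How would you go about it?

Your sensor registers force at whatever gape the plates impose, whereas the regression uses a calculated peak, so I am looking for errors between the two that change with body size. Bite direction, contact point and sensor leverage could all do that, but your filming and corrections address them. Keeping the strongest of five bites reasonably limits weak efforts, temperature is fixed, and colony is in the model.

The fixed spacing needs more thought. A 0.6 mm gap is modest for a major but wide for a worker whose head is roughly a millimetre across. Opening angle will therefore track size, and so will your conversion factor. That is fine if all workers share the majors' force–angle curve. However, its shape depends on muscle fibre length, attachment geometry and mandible leverage, which may differ between small workers and majors.

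If large workers had no special advantage, true peak force would scale with mass to about the two-thirds power. Yet if small workers lose more force at wide gapes than majors do, you would underestimate their peaks and obtain a steeper slope anyway. The opposite mismatch could hide a real advantage. As a rough illustration, a 1.5-fold error at one end of a hundredfold mass range shifts the exponent by about 0.09. Bootstrapping would not reveal this, because every resample inherits the same curve. Nor could you reliably fit the problem away, since angle and mass are so closely linked.

I would keep the plan with one addition: measure a subset of small, medium and large workers at several plate spacings, covering overlapping opening angles. If their normalised curves agree, use the majors' curve as planned, and otherwise convert with size-specific curves. I am unsure whether the curves differ, but fairly confident that this is the main risk to the exponent your model needs.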